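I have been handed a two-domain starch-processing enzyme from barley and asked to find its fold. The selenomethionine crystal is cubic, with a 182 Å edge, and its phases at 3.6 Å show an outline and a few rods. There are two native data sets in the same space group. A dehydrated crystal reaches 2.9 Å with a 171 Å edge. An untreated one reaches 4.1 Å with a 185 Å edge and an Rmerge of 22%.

Most people would average the map against the 2.9 Å crystal first. But its edge is 6% shorter, so it has lost about 17% of its volume, and the domains may have moved. Averaging needs matching density inside the mask, and refining one rigid operator cannot undo a bend.

I will therefore start with the 185 Å crystal, only 1.6% away. Rmerge rises with multiplicity, so I will judge it by I/σ and Rpim ≈ Rmerge/√(multiplicity − 1).

After density modification, I will place tentative helices and mask them. Then I will run cross-crystal averaging in DMMULTI, with consistent indexing, only amplitudes and sigmas for the partner, and a near-identity operator left to refine.

If connectivity improves, I will cut out each domain's density and use the pieces as separate molecular-replacement models against the 2.9 Å data. I will build only if the combined phases make both domains interpretable, and then check Rfree.

The evidence for this order is thin, so I can test it by running both pairings and comparing the maps.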